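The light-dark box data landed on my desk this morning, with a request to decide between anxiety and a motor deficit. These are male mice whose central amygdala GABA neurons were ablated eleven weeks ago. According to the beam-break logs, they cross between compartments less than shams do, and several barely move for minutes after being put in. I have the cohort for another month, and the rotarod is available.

I need to consider a third explanation, which the rotarod cannot test. Mice can become epileptic a month or two after this ablation, and entering a strange box might set off a seizure, followed by postictal stillness.

That trigger is poorly established, so I'll record EEG with matched video in lesioned mice and shams, first at home and then, crucially, through transfer and testing. I'll check whether stillness coincides with discharges or the flattening afterward, then calculate crossing rates with and without those periods. One clean session won't rule out occasional seizures.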